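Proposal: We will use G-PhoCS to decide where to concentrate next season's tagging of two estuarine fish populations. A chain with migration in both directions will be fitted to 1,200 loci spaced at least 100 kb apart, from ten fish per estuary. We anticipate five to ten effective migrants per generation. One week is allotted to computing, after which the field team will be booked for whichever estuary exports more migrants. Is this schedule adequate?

Review: Linkage between loci is the customary objection, but the proposed spacing deals with it reasonably.

My concern is that a costly commitment follows from a ranking made once. Precision measured inside a single realisation of a procedure excludes the variation between realisations, so chance features can pass for structure. When long DNA repeats are sized by PCR, for example, peaks that survive remeasurement of one product can move in a new reaction, possibly because few templates amplify.

The chain here is that one reaction, and the exporting estuary is the peak. The anticipated exchange is well above one migrant per generation, the approximate level beyond which G-PhoCS runs can disagree in magnitude and direction. Near-panmixia is probably responsible. Either estuary could be favoured, and a field season assigned by a random seed.

Please extend the schedule to include at least three independent chains, each converted to Nm and presented separately. Allow time also for replicate analyses of simulations matched to these populations, checking that one-way migration is recovered and that equal migration produces no false exporter. Book a single estuary only if both checks support it. Otherwise, report high gene flow of unresolved direction and divide the tagging between the sites.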